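Magnetic resonance spectroscopy is meant to tell us which metabolites a living tissue contains. It names them by frequency, but glycine and myo-inositol have signals that nearly coincide. In mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine, so its rise can be misread as a glial response.

Size separation of plasma is meant to reveal a drug's carrier. One lipid-linked oligonucleotide travels at albumin's size, yet can do so without albumin, possibly on similarly sized proteins. In both cases, the measurement has no way to distinguish the favourite from its rivals.

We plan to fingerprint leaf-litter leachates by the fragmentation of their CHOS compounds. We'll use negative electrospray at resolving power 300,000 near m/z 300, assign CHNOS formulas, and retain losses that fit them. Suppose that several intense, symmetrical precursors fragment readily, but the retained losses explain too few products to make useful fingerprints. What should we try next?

Notice that every later step trusts a name given from one reading. If several species share that reading, evidence of the others will look like noise. Our CHOS formula is the favourite, like myo-inositol or albumin, and its rivals lie within about 1 mDa. We may be overcounting sulfur while throwing away their fragments. We can't readily deplete one ion as we might a protein, but we can read those fragments.

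Neither symmetry nor a unique formula excludes unresolved ions containing P, Cl or F. So switch off the subformula filter, restore unassigned products, and match measured differences against losses that include these elements. Begin at ±0.2 mDa, then vary the tolerance and try decoys. If forbidden losses persist above chance, reassign with their elements, and for chlorine look for the isotopologue at +1.9970 Da.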